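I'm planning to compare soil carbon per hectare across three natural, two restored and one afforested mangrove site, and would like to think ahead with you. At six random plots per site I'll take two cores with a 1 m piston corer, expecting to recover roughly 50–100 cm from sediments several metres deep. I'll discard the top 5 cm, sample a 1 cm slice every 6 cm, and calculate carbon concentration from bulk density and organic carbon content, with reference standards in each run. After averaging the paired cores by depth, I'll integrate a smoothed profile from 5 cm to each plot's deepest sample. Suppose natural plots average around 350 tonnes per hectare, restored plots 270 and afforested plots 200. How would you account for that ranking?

Let's draw each stock as the area under a curve of carbon concentration against depth. Its size depends on both the concentration and where we stop. Since the sediment continues for metres, our stopping point reflects what the corer recovered. We are integrating over roughly 45 to 95 cm, a twofold range, while our highest and lowest means differ by a factor of only 1.75.

Suppose every soil holds an illustrative 40 mg of carbon per cm³. Each centimetre then adds 4 tonnes per hectare, and cores ending at about 93, 73 and 55 cm give our 350, 270 and 200. All three lengths fit our expected recovery, so we could get the whole ranking with no difference in the soil's carbon.

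Would lengths sort themselves that way? Random variation would partly average out over 18, 12 and 6 plots and would rarely create the full gap. However, recovery depends on the sediment. Soft, organic mud in natural forest may yield long cores, while compacted former pond beds or sandy planted flats may stop the corer or fall out of it. A systematic difference is quite plausible, and smoothing or averaging paired cores will not remove it.

Forest history could also contribute, because older stands have had longer to accumulate roots and trap organic matter. But much of the deeper sediment may predate planting, and with one afforested site we cannot separate afforestation from that site's setting.

So we should not yet attribute the ranking to forest history, because it could largely reflect core length. We should plot stock against recovered depth, then recalculate every plot over a shared interval, roughly 5–50 cm or as deep as the shortest profile allows, and compare concentrations at matching depths. If length is responsible, the gaps will shrink or vanish. Any that remain are differences in that layer, which we can then relate to history and setting. For stocks to one metre, we need to reach that depth everywhere.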